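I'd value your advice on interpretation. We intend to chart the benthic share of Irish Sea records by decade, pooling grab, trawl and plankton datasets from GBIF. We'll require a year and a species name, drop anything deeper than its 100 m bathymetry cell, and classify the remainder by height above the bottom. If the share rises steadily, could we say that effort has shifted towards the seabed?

You would be comparing periods through a strict limit that one class of sample sits directly upon. Survival at such a limit can depend on precision, so a change in measurement quality can masquerade as a change in what was measured.

Older seabed stations may have rougher positions and depths, and so may fail more often. That would exaggerate your rise, although the direction has to be established from your data.

There is room for a large distortion. Removing everything below its cell can cost about half of the records with a depth, mostly over the shelf, leaving roughly 5% of survivors benthic. Small errors are the probable cause, but other labs report mixed results, so check yours.

Give two rejection rates for every decade. The first is for records reported below 500 m yet positioned on that contour's shallow side, which may be around 0.3%. The second is for records exceeding their cell's depth by more than their stated accuracy. Flag and keep these, tabulate them by source, and vary the tolerance. Claim a shift only if the rise also appears among known bottom-dwelling taxa counted before the cell comparison.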